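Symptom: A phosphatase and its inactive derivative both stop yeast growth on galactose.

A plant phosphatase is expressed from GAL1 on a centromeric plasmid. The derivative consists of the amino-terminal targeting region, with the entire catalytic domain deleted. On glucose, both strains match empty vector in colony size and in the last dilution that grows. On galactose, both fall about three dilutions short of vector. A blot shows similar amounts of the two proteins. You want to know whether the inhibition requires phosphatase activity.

The derivative has no catalytic domain, so it cannot retain a trace of phosphatase activity. That makes the ordinary reading of the galactose plate sound.

Equal inhibition on galactose can mislead when a potent enzyme is compared with a point mutant. Strong induction may make the mutant's slight remaining activity sufficient to stop growth. The difference between the alleles may then appear only on glucose, where leaky expression of wild type already harms the cells. Here, induction has no remaining activity to amplify, and wild type shows no defect on glucose. Score galactose as usual.

1. Pick several fresh transformants of each construct, including empty vector, and grow them in selective glucose medium.
2. Wash the cells, adjust each suspension to an OD600 of 1.0, and prepare fivefold serial dilutions.
3. Spot 4 µL of each dilution on selective glucose and galactose plates, with all three strains on every plate.
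4. Incubate at 30°C for three to five days.
5. Confirm that the rows still match on glucose, which indicates that comparable numbers of viable cells were spotted.
6. On galactose, count the steps by which each strain falls short of vector. A shift of k steps is roughly a 5^k-fold difference, so three steps is on the order of a hundredfold.
7. Check that the independent transformants agree, and present the blot alongside the plates.

If the pattern repeats, report that the overexpressed targeting region is sufficient to inhibit growth without phosphatase activity. It might, for example, tie up a binding partner, although the plates do not identify a mechanism. Limit the claim to overexpression in yeast, since the protein may well need catalysis for its normal job in the plant. The assay itself needs no repair or change of promoter.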